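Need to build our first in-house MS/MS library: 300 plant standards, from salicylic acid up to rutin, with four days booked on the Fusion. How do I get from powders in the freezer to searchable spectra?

I'd run pools by LC-MS/MS, which gives you retention times too. Before your booking, make a spreadsheet of names, formulas, InChIKeys and expected adducts. Warm the vials before opening, and prepare 1 mg/mL stocks in methanol, using DMSO for stubborn flavonoids. Make 30 pools of ten, separating isomers and keeping glycosides apart from their aglycones. Dilute to about 1 µg/mL each in 20% methanol.

Use a 15 minute C18 water/acetonitrile gradient with 0.1% formic acid, running each polarity separately. Start with 60,000 MS1 and 30,000 MS2 resolution, 1.2 Da isolation and an inclusion list per pool. Record separate HCD scans at normalized energies of 20, 40 and 60, plus your routine stepped setting.

Spend day one testing both mass extremes. The Fusion's Orbitrap HCD scans can lose fragments above roughly five times the first mass, so start MS2 near m/z 50 for precursors below 250, 85 for larger ones and 100 for large glycosides. This may not hold for every instrument or polarity, so run rutin from 50, 85, 100 and 125 at fixed energy, and choose the lowest start that preserves the heavy ions you need. In negative mode, look for 93 from salicylic acid and 300/301 from rutin. The 60 runs, plus blanks, fit into days two and three. Keep day four for failures, injected singly or stronger, and CID where HCD is uninformative.

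Extract spectra in mzVault for Compound Discoverer, or MZmine for MSP and GNPS export. Check each for the right adduct, mass error under 5 ppm and coisolation, then test the library against a spiked extract.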